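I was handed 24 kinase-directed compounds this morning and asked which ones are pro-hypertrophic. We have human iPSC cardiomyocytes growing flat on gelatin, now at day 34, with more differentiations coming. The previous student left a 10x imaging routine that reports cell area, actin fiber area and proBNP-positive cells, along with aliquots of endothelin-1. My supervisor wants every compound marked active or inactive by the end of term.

The word "inactive" is what I need to earn. In these cells, a compound can raise NPPA or NPPB mRNA two- to fivefold and still resemble vehicle in both proBNP staining and morphology. If I image everything and confirm just the hits, I will never see those compounds again. So all 24 get qPCR, and that decides the label.

My cells are past the 30-day minimum. I'll establish nontoxic doses, check that a 96-well culture gives enough RNA, and treat for 24 hours without serum. Each run needs vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1. That last control matters because detecting a huge response doesn't show that I can detect a modest one.

I'll measure both genes, since a weak agonist might move just one. After averaging technical replicates, I'll subtract the mean Cq of ACTB and 18S from each target's Cq to get ΔCq. Fold change is 2^−(ΔCq treated − ΔCq vehicle). My n is the number of differentiations, so I should book four or five.

I'll pencil in 1.5-fold as the hit threshold, but it is unvalidated, and my vehicle scatter must set the real one. I can write "inactive" only when both controls work and the upper confidence limits for both genes sit under it. Borderline compounds get repeated.

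The inherited routine can supply supporting evidence: perinuclear proBNP at 24 hours, with brefeldin A for the final three, then cytoskeletal area and intensity at 48. I mustn't fail a plate because endothelin-1 leaves cell area flat or takes fiber area down to about 0.8×. Intensity may still climb to 1.3–1.4×. Images could rule compounds out only if they reliably caught bryostatin-1.

The evidence for this pattern is narrow, so I'll pilot sparser cultures and longer exposures to see whether our line grows. Until then, my hits show hypertrophy-associated signaling, with enlargement unproven.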